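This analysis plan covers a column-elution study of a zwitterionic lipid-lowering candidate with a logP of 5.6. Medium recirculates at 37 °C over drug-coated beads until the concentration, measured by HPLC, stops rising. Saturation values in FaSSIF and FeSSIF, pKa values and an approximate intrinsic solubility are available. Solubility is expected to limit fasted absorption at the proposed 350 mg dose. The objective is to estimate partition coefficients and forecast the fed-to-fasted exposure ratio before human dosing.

The primary analysis will compare coefficients from media with and without added lipids. Standard media contain no fatty acid, and oleic acid can reduce fasted solubility by around half for this kind of molecule. Relying on them alone could exaggerate fasted exposure and shrink the forecast ratio.

**Media.** Taurocholate and phosphatidylcholine will be 3 and 0.75 mM for fasted columns, and 15 and 3.75 mM for fed. Supplemented counterparts will also contain oleic acid (0.53 mg/mL fasted, 6.5 mg/mL fed) and cholesterol (0.027 and 0.72 mg/mL). Ethanolic stocks will be combined, dried and redispersed in phosphate buffer, with acetate used at pH 5.

**Measurements.** Both fasted media will run at pH 6.5. Both fed media will run at pH 5, 6.5 and 7, because supplementation can depress or enhance solubility according to pH. Final pH will be logged, and dilutions will accommodate fivefold changes in either direction. Spare columns will test oleic acid alone.

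**Estimation.** The model is S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W), with neutral and ionized aqueous solubilities S0 and Si, corresponding coefficients Kn and Ki, bile salt molarity B, and W = 55.6 M. Standard and supplemented pairs will be fitted independently, starting from fasted pH 6.5 and fed pH 5. Pooling would force one prediction onto media whose solubilities may differ severalfold.

**Diagnostics.** Fasted residuals will receive priority, and the remaining pH values will show where the model fails. Intrinsic solubility will be varied across its plausible range.

**Permeability.** Cell permeability will be measured in fasted and fed media below saturation at equal pH. If it rises with micelle content, absorption driven by total concentration will be considered.

**Reporting.** Both prandial states will be simulated and reported with each set, with the supplemented set provisionally preferred. That preference rests on limited evidence and will be checked against fasted clinical exposure. Fed agreement will not count as validation, since permeability-limited absorption can conceal wrong coefficients.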